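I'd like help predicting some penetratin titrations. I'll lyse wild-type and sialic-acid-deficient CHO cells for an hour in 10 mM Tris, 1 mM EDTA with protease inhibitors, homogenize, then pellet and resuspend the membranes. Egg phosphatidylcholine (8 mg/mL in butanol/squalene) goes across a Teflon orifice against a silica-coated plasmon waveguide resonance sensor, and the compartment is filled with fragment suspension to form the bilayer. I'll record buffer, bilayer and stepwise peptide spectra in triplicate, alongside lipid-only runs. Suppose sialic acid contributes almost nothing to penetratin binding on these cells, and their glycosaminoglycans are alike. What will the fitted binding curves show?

Let's start with what this method normally relies on. It was developed for supported lipid bilayers and receptors inserted into them, where a thin film sits against the silica and the ligand can reach its sites. Our material is a crude mixture of fragments, so we need to ask whether enough enters the film and exposes its outer face.

If none entered, both cell types would simply resemble egg phosphatidylcholine. Our lipid-only runs test that well, because cationic penetratin binds weakly to this zwitterionic lipid and much more strongly to sulfated glycosaminoglycans. Even modest incorporation should be evident in the titration. Could every fragment face inward? Hypotonic lysis and homogenization give sheets and vesicles of mixed orientation, and nothing here selects strongly for one side, so we should retain accessible outer surface.

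The method also assumes that binding reflects the sites of interest. Penetratin can bind exposed inner-leaflet lipids, internal membranes and residual nucleic acid in our pellet. These could contribute appreciably, so the affinity describes the preparation and need not equal that of intact cells. However, they should be similar in both lines, and we would need a systematic difference in composition to separate the curves. Variable fragment loading is more likely, but it mainly changes the plateau height, provided that binding does not deplete the free peptide.

With sialic acid contributing almost nothing and glycosaminoglycans alike, we should see saturating curves that essentially overlap after normalization to their maximum shifts, with apparent dissociation constants equal within experimental scatter. Both should show tighter binding than the lipid-only bilayer, while raw amplitudes may vary between depositions. That is the expected result under your assumption, although overlap alone would not exclude a small sialic acid contribution beneath the shared binding.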